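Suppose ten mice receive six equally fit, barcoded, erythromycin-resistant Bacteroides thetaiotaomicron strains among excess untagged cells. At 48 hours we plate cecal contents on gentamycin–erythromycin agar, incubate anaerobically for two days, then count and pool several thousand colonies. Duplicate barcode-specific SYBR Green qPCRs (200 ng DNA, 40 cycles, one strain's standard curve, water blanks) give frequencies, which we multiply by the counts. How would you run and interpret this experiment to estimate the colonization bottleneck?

Equally fit strains differ in fate by chance, so the number of founders carrying each barcode is approximately Poisson distributed. If we give d cells per strain, each establishing with probability p, a barcode is absent with probability exp(−pd).

Could plating or PCR make a surviving barcode look lost? At doses where losses occur, each survivor has only one or a few founders and should make up at least a few percent of the tagged population, or roughly a hundred colonies or more. Even a severalfold bias in growth or amplification would shift its signal by only about two cycles, leaving it well clear of background. Our presence calls are therefore safe.

We titrate the plate-counted inoculum until some barcodes disappear, score all 60 barcode–mouse combinations, and calculate the fraction lost, f. Founders per strain equal −ln(f), and p is −ln(f)/d. For example, 37% loss means about one founder per strain. Multiplying p by the total inoculum, including untagged cells, gives the founding population, and resampling the mice gives its confidence interval.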